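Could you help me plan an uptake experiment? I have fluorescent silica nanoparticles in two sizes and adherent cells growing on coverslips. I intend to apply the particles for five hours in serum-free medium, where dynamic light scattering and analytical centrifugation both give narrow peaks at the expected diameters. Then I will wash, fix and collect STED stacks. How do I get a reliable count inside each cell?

Those narrow peaks come from particles floating freely, whereas your images will record particles that have touched cells. Without serum, well-dispersed silica can form micrometre-sized agglomerates on membranes. These saturate STED detectors and leave no intensity dips for segmentation, while reducing excitation loses the single particles.

Dilute your stocks freshly into medium containing 10% fetal bovine serum, starting near 9 × 10¹⁰ particles/mL. Image one exposed coverslip per size first. Count if you see discrete spots, and reduce the dose if you see clumps. Your numbers will describe uptake with serum.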